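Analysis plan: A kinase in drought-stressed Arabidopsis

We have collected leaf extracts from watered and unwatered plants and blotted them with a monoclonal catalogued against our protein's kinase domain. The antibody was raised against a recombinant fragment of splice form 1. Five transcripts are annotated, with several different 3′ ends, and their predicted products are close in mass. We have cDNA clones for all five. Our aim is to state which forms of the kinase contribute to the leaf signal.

The customary analysis would count every form containing the kinase domain as detectable. That can overcount, because the immunizing fragment may extend into a variable tail where the antibody actually binds.

We will therefore obtain the fragment's exact boundaries first. We will translate all five clones, merge those encoding identical proteins, and align each distinct protein with the complete fragment, dividing it wherever the set of matching isoforms changes. Proteins containing all of it will be expected positives. Partial matches will remain undecided until tested.

Each protein will be tagged and expressed separately in protoplasts, alongside an empty-vector control. One membrane will receive both the monoclonal and an anti-tag antibody from another species, read in separate fluorescence channels. Overlapping bands will count as recognition, and tag-only bands as nonrecognition. An antibody to a common region will provide confirmation.

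The segment present in all positives and missing from all negatives will be the inferred epitope, pending deletion or peptide competition. We will report the leaf signal as potentially arising from any isoform carrying that segment.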